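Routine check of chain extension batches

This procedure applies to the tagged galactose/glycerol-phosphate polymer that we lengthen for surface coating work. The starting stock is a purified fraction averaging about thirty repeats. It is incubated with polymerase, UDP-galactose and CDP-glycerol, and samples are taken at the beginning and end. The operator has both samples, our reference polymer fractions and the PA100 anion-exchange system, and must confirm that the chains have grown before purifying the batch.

1. Use the normal HPLC method. On short acceptors, earlier elution from galactose can offset later elution from glycerol-phosphate, hiding several repeats and making a gel necessary. Our stock is already a longer polymer, for which retention rises with length.

2. Quench both samples identically, together with an enzyme-free incubation. This control exposes changes caused by handling alone.

3. Inject the starting stock and reference fractions, using the sodium chloride gradient at pH 8. They confirm that the column is separating the relevant sizes that day.

4. Run the batch samples and monitor the tag. This excludes any untagged chains that the enzyme started by itself.

5. Overlay the traces and compare the centres of the distributions, because individual lengths may merge into one broad peak.

6. Reinject the stock to measure drift. Accept growth when the final sample elutes later than both the initial sample and the enzyme-free control by more than that drift.

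7. Report approximate size against the reference fractions, since retention alone does not give an exact repeat count.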